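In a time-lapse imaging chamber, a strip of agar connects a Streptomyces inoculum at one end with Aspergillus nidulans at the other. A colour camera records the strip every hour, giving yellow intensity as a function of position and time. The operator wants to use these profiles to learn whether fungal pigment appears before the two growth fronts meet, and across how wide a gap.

Cast the strip without added carbon or nitrogen, and feed each organism from a small plug at its own end. The reason lies in how a pixel becomes yellow.

Its signal depends roughly on the number of cells present multiplied by the pigment in each. That tempts one to fill the chamber with growth medium. However, those cells draw on a limited flow of inducer. If crowding leaves each below its response threshold, pigment per cell approaches zero, and extra cells contribute only background. Even minimal medium can support such crowding, and a longer exposure cannot recover pigment that was never made.

Accordingly, prepare the strip from agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Cut a 15 mm well at each end, varying the distance between chambers. Give the fungus Aspergillus minimal agar with 1% glucose, 10 mM nitrate and its supplements, and give the bacterium M79 agar. Seed each with 1 µL of spores, at 5 × 10⁶/mL and 5 × 10⁸/mL respectively.

Record for about a week at 30°C, alongside a chamber lacking the bacterium to reveal any starvation colour. Measure the gap when the facing hyphae first become yellower than that control. If the signal is marginal, thin the fungus further.

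A camera can miss buried hyphae, so repeat with the bacterium inside dialysis tubing, expecting a dimmer response. It also cannot identify compounds. Cut the strip into 1 cm squares, extract each with 3 mL of acetonitrile, acetic acid and water (79:1:20), and compare 400 nm absorbance with orsellinic and lecanoric acid by LC-MS.

The crowding explanation remains tentative, since nutrients could also act directly, and the benefit is known qualitatively from one pairing. A fully fed chamber will let you check it. Any distance you measure applies to the chamber and cannot be assumed for soil.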